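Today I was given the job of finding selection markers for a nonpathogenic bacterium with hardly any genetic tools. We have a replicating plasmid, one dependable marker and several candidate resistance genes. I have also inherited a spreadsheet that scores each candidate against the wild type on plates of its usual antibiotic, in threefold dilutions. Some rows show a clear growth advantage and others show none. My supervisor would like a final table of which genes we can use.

The rows with clean selection need only confirmation with fresh transformants. The negative rows need more thought, because each describes just one gene with one drug on agar. If I label those genes unusable, I may throw away markers that we badly need.

First I will make sure that each candidate has a strong promoter and sits on the plasmid held by our dependable marker. Otherwise I could be scoring poor expression or plasmid loss.

Most of my effort should then go into related drugs. I will list those that each gene ought to counter, which for a β-lactamase means carbenicillin as well as ampicillin. In *Eubacterium limosum*, ampR can look inactive on ampicillin plates and still select on carbenicillin over a range less than twofold wide. Support for that is limited, so I must measure what happens in our organism.

Doses do not transfer between analogues, so each drug gets its own series of 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Marked cells go on one half of each plate and control cells on the other. My window runs from the first dose that fully inhibits the control to the last that supports the marked strain. Where both stop together, I will add doses just below that step.

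Next I will run the titrations in broth, including drugs that failed on plates, since protection may appear only in liquid.

Heavy spots can exaggerate resistance. I will therefore trust a plate dose only after it yields fresh, plasmid-positive colonies beside an empty no-DNA plate.

The table will have a row for every gene, drug and medium, with untested combinations labelled as such. If a gene fails throughout, I will try another against the same antibiotic, since one tet gene can work where another does not.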